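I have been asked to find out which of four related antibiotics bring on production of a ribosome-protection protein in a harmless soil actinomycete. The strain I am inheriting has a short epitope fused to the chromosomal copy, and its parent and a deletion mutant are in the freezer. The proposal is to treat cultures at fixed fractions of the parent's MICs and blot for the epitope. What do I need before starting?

Those doses assume the epitope costs nothing, and testing one representative drug won't tell me that. On Bacillus subtilis VmlR, a C-terminal His6 takes about eightfold off retapamulin resistance while leaving resistance to the related tiamulin whole. My protein might behave quite differently, but a few plates will show me.

I'll put all three strains through replicated twofold dilutions of all four drugs together, reaching below the deletion's MIC and above the parent's. For each drug I want parent MIC divided by tagged MIC, which is what I've lost, and tagged MIC divided by deletion MIC, which is what I still have.

An in-between strain could give a handsome band without responding as the parent does. For any such drug, I'll compare transcript induction in the two at a few subinhibitory doses.

Deletion-like resistance or mismatched induction will send me to try another tag and retest. Otherwise I'll try working with this strain, choosing each drug's dose from its own growth and blots, and using it as the control for mutants derived from it.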